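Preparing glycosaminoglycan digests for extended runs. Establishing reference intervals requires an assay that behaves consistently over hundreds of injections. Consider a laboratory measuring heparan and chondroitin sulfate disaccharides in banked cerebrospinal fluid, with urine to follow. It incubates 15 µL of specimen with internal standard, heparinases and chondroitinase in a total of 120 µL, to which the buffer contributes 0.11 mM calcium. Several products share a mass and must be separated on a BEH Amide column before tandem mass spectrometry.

The essential addition to these digests is EDTA, whose purpose is to preserve the column. Heat inactivation and ultrafiltration appear sufficient, but both leave free calcium in solution. Without EDTA, separation reportedly declines quickly even at this low buffer concentration, and coeluting isomers can bias results upward.

First estimate total calcium as buffer calcium + specimen calcium × specimen volume/digest volume. Urine containing 4 mM gives 0.11 + 4 × 15/120 = 0.61 mM. EDTA must exceed this figure plus magnesium. Then treat specimens, calibrators and blanks alike.

1. Bring the completed digest to 2.5 mM EDTA. The required volume is digest volume × 2.5/(stock concentration in mM − 2.5), here 6.3 µL of a 50 mM stock. Earlier addition would deprive the enzymes of calcium.
2. Incubate the sealed plate at 95 °C for 10 minutes.
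3. Clarify at approximately 3,400 × g for 5 minutes.
4. Centrifuge the supernatant through a 30 kDa regenerated cellulose plate at the same settings. Polyethersulfone and polypropylene versions can introduce intense PEG-like signals.
5. Combine equal volumes of filtrate and acetonitrile in glass inserts.

Filters should be screened beforehand by examining water and acetonitrile washes for a ladder with 44 Da spacing. New columns are conditioned with processed, pooled matrix until separation is stable. Fast gradients may need several dozen injections, while slower isocratic methods may need few.

Ion suppression is a poor reason to omit EDTA, since quantification at around 10 ng/mL remains feasible in cerebrospinal fluid. Assess it with and without the additive, preferably on a spare column. Substantial suppression calls for a smaller excess or diversion of the EDTA peak to waste.

Support for the practice is limited to one laboratory, the mechanism is presumed, and the dose has not been optimized. A pooled control should therefore document retention, peak width and isomer resolution across every series. Urine and plasma require separate validation, and no benefit is established for other column chemistries or calcium-free preparations.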